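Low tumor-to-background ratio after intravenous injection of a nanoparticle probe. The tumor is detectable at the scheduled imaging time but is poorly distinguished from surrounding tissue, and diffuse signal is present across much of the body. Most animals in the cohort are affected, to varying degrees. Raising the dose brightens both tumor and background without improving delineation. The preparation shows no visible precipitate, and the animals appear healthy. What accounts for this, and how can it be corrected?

The likeliest cause is imaging too early, while much of the probe is still circulating. Tumor accumulation takes hours, and long-circulating particles can keep the background high for a day or more. Raising the dose scales both signals together. Return to the original dose and image three or four animals at 1, 4, 24, 48 and 72 hours with fixed settings, taking small blood samples alongside. If background falls with the blood signal while the tumor holds, simply move the imaging time. If that takes impractically long, use a smaller or faster-clearing particle. If your probe is near the renal filtration threshold, roughly 6 to 8 nm, and has been reprocessed since the schedule was set, compare it with the original by Taylor dispersion analysis, since a size increase that light scattering misses may slow clearance.

The next possibility is free label, either left over from preparation or released in blood. Neither produces a precipitate. Run the stock and a sample incubated in serum at 37 °C for 24 hours through a size-exclusion column, looking for signal in the albumin or small-molecule fractions. Early bladder signal from particles too large for renal filtration is another clue. Free label in the stock calls for further purification, aiming for over 95% bound, while release in serum calls for covalent attachment or a more stable chelator. Do this check first, since it takes a day and no animals.

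If the label is stable and contrast remains poor after the blood clears, the tumor is probably taking up or retaining little probe. Differences in perfusion and necrosis would also explain the variation between animals. Use size-matched tumors of roughly 100 to 300 mm³, and compare probe distribution with vessel staining in sections. The fallback is a better-vascularized model, a targeted particle or a probe that activates in the tumor.

For the next run, calculate ratios against the same contralateral region and subtract a preinjection image. Check the tail too, because a partly missed injection adds variability. At the final time point, measure excised tumor and muscle after saline perfusion. Good contrast there means delivery is working and blood or overlying tissue is masking it.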